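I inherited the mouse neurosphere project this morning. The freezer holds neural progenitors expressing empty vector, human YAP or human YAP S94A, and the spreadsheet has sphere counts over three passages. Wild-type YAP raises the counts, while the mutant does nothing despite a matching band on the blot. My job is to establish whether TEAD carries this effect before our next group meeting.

Those counts tell me that a surface of YAP matters. They can't name the partner, because S94A weakens SRF association as well. In mammary cells it can erase responses that TEAD loss enhances. That evidence is narrow and may not transfer to neural cells, so I need to remove TEAD here and see whether wild-type YAP still works.

I'll measure the Tead paralogs and silence the expressed ones together. Vector and wild-type YAP will each get control, Tead or Srf hairpins. Cyr61 and Ankrd1 must drop with Tead knockdown, or I can't interpret it.

My statistic is the YAP-minus-vector sphere gain under knockdown divided by that gain under the control hairpin. Near zero, with healthy progenitors, supports dependence. Near one or higher argues against it, allowing for residual TEAD. Between those, I can't separate partial dependence from incomplete silencing. I'll examine baseline counts too, then verify specificity with hairpin-resistant TEAD.

If the cultures aren't ready for the meeting, my slide will claim only that the S94 region is needed.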